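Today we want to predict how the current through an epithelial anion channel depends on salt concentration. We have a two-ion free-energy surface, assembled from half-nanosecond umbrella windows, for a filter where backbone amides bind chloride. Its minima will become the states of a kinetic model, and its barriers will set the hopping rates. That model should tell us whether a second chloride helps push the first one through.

Before writing any rate equations, ask whether your list of states is complete. If the surface has lost a doubly occupied minimum, your model inherits the wrong mechanism. Even a barrier error of 1.4 kcal/mol changes a rate about tenfold.

How could a minimum go missing? Those amides belong to residues whose side chains may never touch chloride, yet whose rotation alters the binding geometry. F357 behaves this way in CLC-ec1. Brief windows cannot average over occasional flips, and the crystal rotamer need not suit every occupancy.

So plot each lining residue's torsions in every window. Where one flips rarely or follows occupancy, rebuild the surface once per rotamer, with a uniform restraint just strong enough to hold it. Next, hold the filter empty, singly occupied and doubly occupied, and compute that torsion's free-energy profile each time, checking that different starting rotamers agree.

Now label your kinetic states by both occupancy and rotamer. The ion surfaces supply hopping barriers, while the torsional profiles supply switching barriers and connect the surfaces' otherwise unrelated zeros. Evidence beyond that exchanger is thin, so let your trajectories identify the residue.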